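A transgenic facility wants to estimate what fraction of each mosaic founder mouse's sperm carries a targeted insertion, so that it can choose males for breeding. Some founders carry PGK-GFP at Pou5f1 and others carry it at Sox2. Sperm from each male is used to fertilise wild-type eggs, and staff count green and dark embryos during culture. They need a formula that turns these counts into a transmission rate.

A green embryo arises through two events. It inherits the insertion, with probability t, and it accumulates enough fluorophore to be seen, with probability d among carriers. Wild-type eggs supply no GFP, so the expected green fraction is

p = t × d.

Equating the green fraction with transmission assumes d = 1. The constitutive reputation of PGK makes this tempting, but its onset can follow the host gene. Expect visibility around the 8-cell stage at Pou5f1 and only in blastocysts at Sox2. Thus d depends on both locus and stage, and for G green embryos out of N,

estimated t = G/(N × d).

When d is near zero, the count says almost nothing about t. An excellent Sox2 founder scored from morulae could look like a nontransmitter. The procedure follows from this.

1. For each host gene, find when strong embryonic transcription begins, disregarding maternal stores and trace expression. Provisionally set d near zero before that stage and near one afterwards.

2. Follow individual embryos beside noncarriers, then genotype them. At each stage, d is the number of visible carriers divided by the number of confirmed carriers.

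3. Count at the earliest stage giving clean separation. Morulae are a reasonable starting choice for Pou5f1, and about day 4.5 for Sox2.

4. Apply the formula with the d for that locus and stage. If d is small, count later, because dividing by it magnifies error.

5. Where an established heterozygous male is available, check that about half his embryos are green. Mosaic founders cannot provide this check, since their transmission may truly be low.

Step 2 matters because the link to host timing is qualitative and rests on two loci, with brightness and maturation as possible contributors. It has not been established for CAG cassettes, safe-harbour sites or random insertions.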